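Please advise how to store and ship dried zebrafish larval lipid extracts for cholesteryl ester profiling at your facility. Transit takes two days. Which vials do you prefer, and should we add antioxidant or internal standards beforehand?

I'm not affiliated with a facility, so confirm vial and standard preferences with the receiving lab, but this approach suits most.

1. Use 2 mL amber glass vials with PTFE-lined screw caps. Avoid plastic tubes, which leach contaminants into solvent.

2. Add antioxidant, typically 0.01% BHT in the extraction solvent, to protect polyunsaturated esters.

3. Add internal standard before extraction so that it corrects for losses. A deuterated cholesteryl ester is best, and 100 to 200 pmol per pool of 20 larvae is a reasonable start. Check that it won't overlap with the facility's mix. If your extracts are already dry, have them add it at reconstitution, accepting that it won't correct for extraction recovery.

4. Dry under nitrogen at no more than 30 °C, flush with argon or nitrogen, and cap immediately. Store at −80 °C, ideally for no more than a few weeks.

5. Ship on Monday or Tuesday in a vented, insulated box with about 10 kg of dry ice to cover delays. Secure the vials in a freezer box and apply the UN1845 label.

6. Include an extraction blank and a sample list giving larval number, age, feeding status, extraction method and additives. Note whether the larvae were deyolked, since yolk lipids can dominate the profile.

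If you can, keep half of each extract as a backup.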